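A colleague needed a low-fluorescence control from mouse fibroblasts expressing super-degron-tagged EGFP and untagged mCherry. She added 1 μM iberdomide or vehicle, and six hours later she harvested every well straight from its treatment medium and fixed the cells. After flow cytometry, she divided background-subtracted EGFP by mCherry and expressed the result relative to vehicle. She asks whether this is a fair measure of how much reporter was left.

Yes, it is. A dose this high causes trouble when living cells must regain the protein after washout. Following 0.1–1 μM iberdomide, the signal climbs at 3 h and drops again by 6 h, even with a second wash, so reversible experiments should start near 10 nM. Her cells were fixed at the end of exposure, which leaves no recovery period for the dose to spoil. Using 1 μM for deep depletion was reasonable, and she can report the vehicle-normalized ratio as the fraction remaining.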